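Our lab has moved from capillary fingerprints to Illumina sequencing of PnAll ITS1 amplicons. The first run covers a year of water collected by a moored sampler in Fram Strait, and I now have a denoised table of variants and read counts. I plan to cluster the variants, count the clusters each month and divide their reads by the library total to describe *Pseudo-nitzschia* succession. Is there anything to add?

That calculation could overstate richness and understate every *Pseudo-nitzschia* share. PnAll perfectly matches the Arctic diatom *Fragilariopsis oceanica* and may amplify other polar genera, whichever instrument reads the products. Length filtering will not remove *F. oceanica*.

Identify your variants against references that include other cold-water diatoms. Count only confirmed *Pseudo-nitzschia* species, merging their genotypes, and divide each species' reads by the confirmed *Pseudo-nitzschia* total. Report *Fragilariopsis* and unidentified reads separately as shares of the library. Finally, recalculate with the unidentified clusters included to see whether your seasonal pattern holds.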